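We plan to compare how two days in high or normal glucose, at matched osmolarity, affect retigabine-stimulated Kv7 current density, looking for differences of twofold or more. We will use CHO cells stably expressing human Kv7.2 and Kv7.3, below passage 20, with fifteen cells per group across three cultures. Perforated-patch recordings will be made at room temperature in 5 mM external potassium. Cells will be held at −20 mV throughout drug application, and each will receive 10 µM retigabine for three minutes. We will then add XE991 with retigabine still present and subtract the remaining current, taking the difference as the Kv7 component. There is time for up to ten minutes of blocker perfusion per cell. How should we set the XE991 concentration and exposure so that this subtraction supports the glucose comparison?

Your subtraction needs XE991 to remove nearly all the Kv7 current while everything else stays steady. Its half-blocking concentration on Kv7.2/7.3 is around 1 µM or below, which suggests 10 µM, but block develops slowly and depends on channel activation.

That could leave substantial current after a brief application at a negative holding potential. Your cells, however, stay at −20 mV, where the channels are strongly activated. Retigabine could alter the rate or extent of block, but it is not known to compete for the same site, and sustained depolarization with minutes of exposure favors inhibition. Poor washout of XE991 is immaterial within a recording because it comes last, although it could affect other cells on that coverslip.

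Could the blocker remove something else? XE991 can inhibit other potassium channels, but CHO cells have little endogenous voltage-gated current compared with expressed Kv7. Stable leak cancels in the subtraction, even if glucose changes its size. Rundown during blocker perfusion is limited by perforated patch, and losing Kv7 current then would not change the retigabine measurement you have already taken.

Could glucose change the completeness of block enough to mislead you? Even 95% block in one group and 85% in the other would distort the ratio by only 0.95/0.85, or about 1.12-fold. Creating a twofold difference would require at least half the current to survive in one group, which would be obvious in the traces.

A remaining risk is that large retigabine-stimulated currents produce voltage error across the perforated patch. For example, 2 nA through 15 MΩ gives 30 mV, which could compress a real difference however complete the block.

Use 10 µM XE991 with 10 µM retigabine for the full ten minutes at −20 mV in both groups. Subtract the mean current over the final thirty seconds from that just before blocker addition, and divide by capacitance. I am fairly confident that block will reach a near-complete plateau well within that time and be adequate for a twofold comparison. As precautions, keep series resistance low and compensated, and use a fresh coverslip for each cell.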